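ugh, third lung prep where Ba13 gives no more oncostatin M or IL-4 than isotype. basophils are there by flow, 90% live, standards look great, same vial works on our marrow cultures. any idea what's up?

My best bet is the stimulus. Ba13 can work on marrow cultures yet release little or no IL-4 or oncostatin M from lung digests. Switch to anti-FcεRIα (MAR-1, 1 µg/mL) on a million unsorted cells per well and collect at three hours, with no priming or IgE loading. This varies between labs, so run Ba13 and isotypes alongside. If only MAR-1 works, your cell numbers and ELISA are fine.

If you need CD200R3, or MAR-1 also fails, check whether digestion strips the receptors. Put cultured marrow cells through the lung protocol with and without enzymes, then stain for CD200R3 and stimulate separate aliquots. Run lung alongside, adding anti-IgE (1 µg/mL, preloading the cultures with IgE) and ionomycin (1 µM).

- If enzymes reduce staining and the Ba13 response, drop any dispase or crude collagenase and try 20 to 30 minutes with purified, low-protease collagenase plus DNase. An overnight rest in 1 ng/mL IL-3 may restore the receptor, but restain to check.
- If staining is intact and anti-IgE also gives nothing, you may have too few basophils per well. Enrich with CD49b beads and aim for 5,000 to 10,000 in 100 µL. Diluting marrow basophils to your lung numbers will show whether that's the limit.
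- If the isotype wells are already high, the prep may be activating them. Rest for two hours and wash before stimulating.

Keep Ba13 and MAR-1 out of any staining before stimulation, since both can trigger basophils. If supernatants stay flat, dissociate mechanically and read intracellular IL-4 after four hours with brefeldin A.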